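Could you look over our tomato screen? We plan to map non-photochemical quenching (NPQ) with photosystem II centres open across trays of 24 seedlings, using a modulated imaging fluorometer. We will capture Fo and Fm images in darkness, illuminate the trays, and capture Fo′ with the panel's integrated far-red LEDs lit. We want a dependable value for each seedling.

Only your Fo′ image is taken under far-red. Integrated far-red can intensify the measuring light, raising Fo′ and depressing calculated NPQ, so look for that in your panel.

Image an inert fluorescent sheet and a non-fluorescent blank at screening settings, with far-red alternately lit and unlit. If either changes, start by trying blank subtraction, then dividing Fo′ by the sheet's remaining lit/unlit ratio. Don't aim to match closed-centre NPQ, since corrected wild-type Arabidopsis values run about a third below it. Map (Fo/Fo′ − 1) × Fm/Fo once a sheet of different brightness comes out equal both ways.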